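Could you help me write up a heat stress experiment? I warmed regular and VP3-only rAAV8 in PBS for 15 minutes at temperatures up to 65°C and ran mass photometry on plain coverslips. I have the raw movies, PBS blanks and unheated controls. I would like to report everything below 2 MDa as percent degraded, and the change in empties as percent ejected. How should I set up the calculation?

Intact capsids bouncing on glass can apparently produce low-mass counts themselves, which your blanks cannot capture. Heating makes regular capsids stick and look cleaner, while VP3-only capsids keep bouncing, so don't subtract unheated controls either.

Replot with negative masses and compute unbinding/(binding + unbinding) for mirrored capsid windows. Suspect artifact wherever both low-mass spreads follow this fraction, and confirm fragments by sedimentation velocity. Digest genome-sized peaks with nuclease to identify real DNA. Report ejection only using verified empty-free stock or an internal standard, because selectively losing full capsids also enriches empties.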